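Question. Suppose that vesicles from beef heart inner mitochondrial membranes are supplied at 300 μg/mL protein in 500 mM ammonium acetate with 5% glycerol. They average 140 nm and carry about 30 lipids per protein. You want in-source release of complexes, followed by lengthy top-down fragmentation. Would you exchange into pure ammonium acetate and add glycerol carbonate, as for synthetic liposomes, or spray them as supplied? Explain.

Model answer. The first route assumes that two materials need the same handling because both are vesicles, although their proportions differ greatly. Where a target is buried in less surrounding material, a weaker aid will probably free it. Meanwhile, routine purification can take away an ingredient on which the more crowded material depends.

Synthetic liposomes contain up to 1,000 lipids per protein, against 30 here. The stronger agent would thus be addressing an excess of lipid that this sample lacks. The exchange would also remove a membrane stabiliser from vesicles likely to aggregate. The risk is a spray that fails during averaging, leaving weak fragment spectra and an inventory that is too short.

I would start with the sample as supplied, because supercharger strength should follow the lipid-to-protein ratio. Its 5% (v/v) plain glycerol is itself a mild supercharger. In comparably dense bacterial vesicles, that amount permits release in the source and maintains a long, steady spray.

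There is no direct comparison with stronger agents, and mitochondria may differ from bacteria. I would therefore remove glycerol from one small aliquot, and run both at equal protein concentration and identical settings, using 4–5 μm emitters at 1.2–1.5 kV. The untouched sample should resolve more complexes without collision-cell activation and last about 2,000 microscans. If it does, I would use it for all the fragmentation.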